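Anyone counting cells on a flattened retina would naturally assume that the mount represents the whole. Yet dissection trims away the edge, where cells are sparse, so density reads high and the total reads low.

An immunologist might equally trust a scraped flask. But overnight labelling with a perfluorocarbon emulsion can sharply reduce the monocyte share of harvested blood cells, possibly because they cling to the plastic, although they may instead hide their marker. Both cases warn that what stays behind can differ from what is collected.

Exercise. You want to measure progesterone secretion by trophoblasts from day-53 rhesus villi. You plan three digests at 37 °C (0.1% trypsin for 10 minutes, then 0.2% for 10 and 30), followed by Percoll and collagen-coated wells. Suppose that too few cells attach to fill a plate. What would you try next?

Solution. The undigested villi correspond to the trimmed rim and the harvested flask. Collection favours whatever detaches easily, so a good placenta could be judged poor. Unlike the lost rim, however, this remainder can simply be harvested further.

In these villi, rounds 4–8 yield far more cells, which attach well and carry little stroma after Percoll and plating. Set aside rounds 1–3 and run five more agitated 30-minute digests in 0.2% trypsin, adding serum to 10% to each supernatant. Pool, filter and separate on 30%/65% Percoll. After 24 hours of culture, look for at least 90% cytokeratin 7-positive, vimentin-negative cells.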